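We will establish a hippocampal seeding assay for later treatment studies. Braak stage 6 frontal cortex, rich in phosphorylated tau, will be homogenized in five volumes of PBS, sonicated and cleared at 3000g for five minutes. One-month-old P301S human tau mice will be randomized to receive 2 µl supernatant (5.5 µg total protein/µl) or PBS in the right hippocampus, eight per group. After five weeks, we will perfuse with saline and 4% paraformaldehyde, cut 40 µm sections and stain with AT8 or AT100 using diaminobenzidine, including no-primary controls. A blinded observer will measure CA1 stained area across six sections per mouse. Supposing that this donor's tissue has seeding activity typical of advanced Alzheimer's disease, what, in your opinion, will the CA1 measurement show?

Your inoculum itself contains AT8- and AT100-reactive tau, and neither PBS nor no-primary controls would distinguish it from new pathology. However, you are injecting only 11 µg of total protein, of which pathological tau is roughly nanograms to tens of nanograms. That material is largely cleared over days to a couple of weeks, while host neurons continuously supply P301S tau for templated growth over five weeks. Any residue should be sparse and near the needle track, far too little to fill neurons across six sections.

Spontaneous pathology could also narrow the contrast, but your mice will be only nine to ten weeks old. Common P301S lines develop substantial hippocampal inclusions months later. You may see some diffuse AT8 background, with AT100 cleaner, but nothing approaching saturation.

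I expect a clearly larger stained area in the injected CA1 of homogenate-treated mice with both antibodies, probably severalfold or more above low PBS values. It should appear as neuronal cell body and neurite staining, strongest near the injection and weaker contralaterally, and will predominantly represent newly seeded host tau. That should give you a usable window for treatment studies.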